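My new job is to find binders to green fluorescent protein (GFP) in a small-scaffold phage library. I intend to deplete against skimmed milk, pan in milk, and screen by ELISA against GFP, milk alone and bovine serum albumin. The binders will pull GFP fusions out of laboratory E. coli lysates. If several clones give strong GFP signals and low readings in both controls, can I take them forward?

Before trusting those controls, I should think about what they could miss. They fall short when the blocker holds a relative of the target. Lysozyme is the familiar case, because milk contains its homologue α-lactalbumin. Clones on an oligomer-prone scaffold can come through milk depletion and still bind the immobilised, calcium-depleted homologue about as tightly as lysozyme, while looking clean against albumin.

My target is GFP, though. Milk contains neither GFP nor a member of its family, so there is no corresponding milk protein to purify and add to the panel. The E. coli host has no GFP-family protein of its own either. Ordinary blocker and sample controls cover this job.

The milk-only wells will identify clones that stick to the blocker, and the albumin wells will give me a check on general stickiness. For the pull-down itself, I'll run lysate from cells lacking the fusion beside lysate from cells expressing it, as I would with any new reagent.

I'll keep milk as the blocker and take the GFP-positive, control-negative clones into purification.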